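A system labelled "off" can remain active enough to spoil a baseline. The Ai65F reporter mouse should fluoresce only where the enzyme Flp removes a genetic stop signal. Yet vessels in its gut and bladder glow without Flp, for unknown reasons, and can be mistaken for sites of gene expression.

Likewise, a light-controlled RNA editor can work in darkness, because light governs only the targeting of an abundant, permanently active enzyme. Redesigning its guide RNA leaves most of that background. In both, withholding the trigger fails to remove the output.

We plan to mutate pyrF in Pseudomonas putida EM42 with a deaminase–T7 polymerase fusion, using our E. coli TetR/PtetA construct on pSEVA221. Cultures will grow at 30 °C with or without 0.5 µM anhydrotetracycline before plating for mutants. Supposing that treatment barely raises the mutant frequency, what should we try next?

That comparison also trusts an untriggered sample to be inactive, and any activity there conceals the response. Untreated bacteria correspond to the Flp-free mouse and the darkened editor: if they already mutate pyrF, a working fusion could be discarded.

Test the switch before adding more inducer. This cassette, regulated in E. coli, can be virtually constitutive in P. putida even at low copy. Nobody knows why, and other laboratories' Tet designs range from weakly to strongly inducible. Substitute GFP in your exact plasmid and run cytometry in both hosts at zero, one and two hours, with and without inducer. Subtract empty-vector medians, then divide induced by uninduced. If both are bright and the ratio is near one, raise mutagenesis another way, using lamprey deaminase in cells lacking uracil-DNA glycosylase.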